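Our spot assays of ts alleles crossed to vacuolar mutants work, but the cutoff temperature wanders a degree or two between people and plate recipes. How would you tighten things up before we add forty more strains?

I'd standardize the plates first, because pH and osmolarity can shift ts cutoffs, and vacuolar mutants are sensitive to both. Use one recipe, such as YPD buffered to pH 5.5 with 50 mM MES if vma strains are involved. Reserve single lots of ingredients, pour 25 ml per plate, and dry them for two days.

Then use one incubator and shelf, with a logging probe in a dummy plate and stacks no more than two high. Have everyone grow cells to log phase at 25°C, adjust to OD600 0.5, spot 3 µl of fivefold dilutions, and photograph at 48 and 72 hours. Every plate should carry wild type and both single mutants beside the double, so that you score against the parents and small drifts matter less.

Before scaling up, have two people run the ts parents in one degree steps, then choose two or three temperatures bracketing each cutoff, plus 25°C. If they still disagree, swap plates to separate medium from handling. Check each ts parent on plain YPD too, since the usual pH 5 succinate and phosphate plates for vma work let glc7-12 and rsp5-1 grow even at 37°C. Other alleles and buffers may differ, and you can still score a double against a rescued parent. Include one reference ts strain throughout, and repeat any run where it misbehaves.

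For the forty strains, test two independent segregants each, fresh from frozen stocks, since sick doubles pick up suppressors. Save liquid growth curves for differences too subtle to call from spots.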